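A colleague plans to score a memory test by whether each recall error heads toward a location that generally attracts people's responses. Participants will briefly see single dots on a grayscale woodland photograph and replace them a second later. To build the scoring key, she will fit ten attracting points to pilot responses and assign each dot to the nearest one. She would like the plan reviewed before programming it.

Fitting a fixed set of points is routine, but it would misdirect this key. In natural scenes, recalled positions form graded clusters that even 20 prototypes represent poorly.

Build the key by serial reproduction. Begin about 500 chains at uniformly random spots, relay each response to someone new to that chain about 20 times, and check that the distribution holds steady. Smooth the last positions with a Gaussian of width 0.04 of image size. Record the smoothing and viewing time, and score errors by whether they head toward rising density.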